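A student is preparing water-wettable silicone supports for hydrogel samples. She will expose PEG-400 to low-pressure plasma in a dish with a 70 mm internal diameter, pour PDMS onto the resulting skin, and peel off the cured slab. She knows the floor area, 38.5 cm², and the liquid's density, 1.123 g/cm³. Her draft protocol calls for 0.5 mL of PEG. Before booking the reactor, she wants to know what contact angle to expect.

The angle reports which material ends up exposed. Transferred skin can give 0–20°, while bare silicone gives about 115°. The question is therefore whether the skin survives.

Let its wrinkles have peak-to-valley height H, typically 40–100 μm. Their troughs extend about H/2, or 20–50 μm, below the mean surface. If they must touch bottom to carry PDMS, the depth d must satisfy d ≤ H/2. This premise is unconfirmed, but it fits a working depth of 20–30 μm and failure beyond roughly 50 μm.

Her 0.5 mL gives 130 μm, so she should expect bare silicone despite complete liquid coverage.

Since volume is mass over density, d = 10,000 × m/(ρA) in micrometres, with m in grams. Solving for the working depth gives about 0.09–0.13 g.

That amount spreads poorly, so she should reach it by removal. She activates the dish with Ar/O2 plasma, weighs it, adds about 4 g of PEG, and drains it under vacuum, facing downward at about 35°. After 60 minutes she reweighs, adjusting the time until the mass fits, and then forms the skin.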